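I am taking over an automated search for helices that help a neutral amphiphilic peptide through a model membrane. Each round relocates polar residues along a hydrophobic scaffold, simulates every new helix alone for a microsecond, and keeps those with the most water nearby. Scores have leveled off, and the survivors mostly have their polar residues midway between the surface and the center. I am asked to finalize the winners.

That is just where a water reward would lead the search, since hydration peaks at intermediate depth. The barrier usually goes on falling toward the center, where polar residues thin out the lipid tails and remain dry. The loop may have been discarding its best designs.

I should therefore rescore the whole archive, including the rejects, provided they stayed transmembrane. The missing quantity is mean tail beads within 0.5 nm of the midplane and 2.0 nm laterally of the helix. Selection should reward the shortfall from polyleucine in an identical bilayer. Water, taken within 2.0 nm of the midplane and 2.5 nm laterally, becomes the tiebreaker.

With a signal of perhaps a few percent, the search could easily chase noise. I will run replicas and settle unresolved cases in favor of depth. I cannot justify blending the counts without barriers to calibrate the weights.

Not every lab finds the same behavior. Before restarting, I will calculate barriers for the new leaders and the old, wettest winner to see whether the change helps.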